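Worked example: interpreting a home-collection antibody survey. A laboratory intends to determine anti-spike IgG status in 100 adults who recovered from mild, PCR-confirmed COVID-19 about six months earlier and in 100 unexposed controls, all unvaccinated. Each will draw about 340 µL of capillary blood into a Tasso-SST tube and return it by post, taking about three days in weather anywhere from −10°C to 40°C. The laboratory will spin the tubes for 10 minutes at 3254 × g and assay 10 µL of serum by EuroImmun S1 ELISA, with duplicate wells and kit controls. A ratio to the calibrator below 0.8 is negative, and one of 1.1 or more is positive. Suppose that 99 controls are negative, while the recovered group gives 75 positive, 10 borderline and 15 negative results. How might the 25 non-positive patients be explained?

Let's follow the IgG, starting in the patient. Mild infection often produces a modest antibody response, which falls over the following months as short-lived plasma cells disappear. By six months, we expect some people to be near or below this assay's cutoff before any blood is drawn.

Next we collect capillary blood, whose IgG concentration closely matches that of venous blood. The clot traps cells and fibrin, while IgG stays in the serum. From 340 µL we should recover roughly 100 to 150 µL, which is ample.

Then we post it, and here we should ask whether heat or freezing could destroy the signal. Moving a ratio from 1.1 to below 0.8 takes a loss of more than a quarter, and a solid positive at 3 would need to lose about two thirds even to become borderline. IgG tolerates a few days at 40°C and occasional freezing well, so we expect much smaller losses, enough only to nudge samples already at a boundary.

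Freezing whole blood can certainly burst red cells, and spinning won't remove the free hemoglobin. However, hemolysis doesn't consume antibody, and the released cell fluid matters as a diluent only when lysis is extensive, which we would see in the tube. We then dilute the serum about a hundredfold, capture the IgG on S1 and wash away the rest before developing color. The 99 negative controls argue against added background, although they cannot test for antibody loss.

So we read the 25 results mainly as truly low anti-S1 levels, reflecting waning, weak initial responses and a few people who never seroconverted, measured against a cutoff that favors specificity. Postal damage is unlikely to explain more than an occasional marginal result. We report 75% positive, 10% borderline and 15% negative, without taking a negative to exclude past infection or immune memory.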